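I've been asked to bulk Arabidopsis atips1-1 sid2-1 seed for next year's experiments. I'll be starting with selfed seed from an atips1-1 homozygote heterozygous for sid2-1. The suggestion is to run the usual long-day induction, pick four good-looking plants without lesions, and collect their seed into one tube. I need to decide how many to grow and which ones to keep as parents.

A clean atips1-1 plant need carry only one copy of sid2-1. The mutation is normally recessive, but it prevents these lesions dominantly, so I should see about three clean plants for every lesioned one. Just one in three of the clean plants will be the double homozygote I want.

That rules out choosing by eye. The chance that four clean plants are all double homozygotes is (1/3)⁴, or about 1%. Any heterozygous parent would add seed that still segregates, and about a quarter of its offspring would form lesions on induction. Once that seed is in the common tube, I can't sort it out again.

Double homozygotes make up a quarter of the whole family. To get four with about 97.5% confidence, I need Np − 2√(Np(1−p)) ≥ 4 at p = 0.25. Forty plants gives about 4.5, so I'll sow enough to establish 40.

I'll tag the clean plants, genotype them by PCR before flowering, and harvest only confirmed sid2-1 homozygotes, each into its own labelled bag.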